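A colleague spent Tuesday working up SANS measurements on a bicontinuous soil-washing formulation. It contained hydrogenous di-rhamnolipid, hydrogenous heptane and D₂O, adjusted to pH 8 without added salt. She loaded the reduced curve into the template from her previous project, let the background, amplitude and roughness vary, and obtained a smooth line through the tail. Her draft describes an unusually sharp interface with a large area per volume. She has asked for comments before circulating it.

Neither claim is supported yet. Extra scattering, probably from sugar headgroups, lowers fitted roughness t and inflates S/V, and a floating background can hide it. This salt-free, charged surfactant may have no Porod region.

Fix the background independently, refit, and plot q⁴exp(q²t²)I against q. Compare S/V with the geometric estimate 14φ(1−φ)/d, using the Teubner–Strey period d and oil fraction φ of oil plus water. If a shoulder survives plausible background and t adjustments, withhold both values and report d. If a plateau appears, call them apparent. Either way, delete "unusually sharp".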